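Linkage filtering is meant to separate real deletions from artefacts in single-cell sequencing. Ideally, every read from the affected chromosome carries the deletion. Alignment errors make a few look normal, however, so demanding unanimity throws away many real deletions.

Motif matching is meant to identify which phosphorylated sites an antibody detects. Antibodies against the kinase Akt's target motif also bind partial matches, so listing only perfect ones overlooks real sites. In both jobs, an idealized description excludes true cases.

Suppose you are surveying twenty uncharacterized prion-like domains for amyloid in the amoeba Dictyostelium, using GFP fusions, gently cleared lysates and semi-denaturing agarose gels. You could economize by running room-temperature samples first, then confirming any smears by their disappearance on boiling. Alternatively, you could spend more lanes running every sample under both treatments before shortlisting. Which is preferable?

The first route makes resemblance to known positives a condition of further study, so unusual positives would drop out unseen.

| Search | Requirement | Real cases at risk |
|---|---|---|
| Deletions | All reads agree | Those with a misaligned read |
| Phosphosites | Complete motif | Partial matches |
| Amyloids | Unheated smear that collapses | The most resistant polymers |

Your count could therefore be low and biased towards fragile amyloids.

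Take the second route. An unfamiliar domain's amyloid can partly withstand boiling, or enter the gel only once boiled, probably through fragmentation. The evidence is one ortholog of the yeast prion protein Sup35, so in amoebae this remains a possibility to test.

Give paired aliquots 7 minutes in 1% SDS, one unheated and one boiled, and check that a heat-sensitive amyloid control collapses. Shortlist every domain with a polymer smear in either lane, without requiring collapse, then look for thioflavin T staining in cells.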